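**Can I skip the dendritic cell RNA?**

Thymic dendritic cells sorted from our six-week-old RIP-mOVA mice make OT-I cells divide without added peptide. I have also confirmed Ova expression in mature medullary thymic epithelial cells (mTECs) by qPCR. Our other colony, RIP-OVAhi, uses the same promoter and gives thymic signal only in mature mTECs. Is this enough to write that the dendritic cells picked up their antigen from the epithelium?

**Best answer:** Not yet, because restriction doesn't carry over between lines. In RIP-mOVA, expect ordinary qPCR to detect Ova in several antigen-presenting subsets, including dendritic cells. Standard cDNA may be capturing antisense RNA, although real expression remains possible.

Test every sorted subset against nontransgenic counterparts. Reverse-transcribe separately with the reverse primer (copies sense), the forward primer (copies antisense) and no primer (background). Use standard curves to obtain background-subtracted copies of each strand, validating the assay yourself. Claim transfer only if the presenting cells lack sense RNA.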